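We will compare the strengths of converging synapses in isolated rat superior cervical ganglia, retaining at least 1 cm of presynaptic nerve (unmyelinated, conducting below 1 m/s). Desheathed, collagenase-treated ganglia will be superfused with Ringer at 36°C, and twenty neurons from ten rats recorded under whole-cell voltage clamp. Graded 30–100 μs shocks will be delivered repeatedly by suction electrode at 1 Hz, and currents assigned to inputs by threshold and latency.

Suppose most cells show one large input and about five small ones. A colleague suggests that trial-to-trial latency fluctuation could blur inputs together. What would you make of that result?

Latency fluctuation would blur inputs together if it were comparable to the differences in arrival time between axons, and if those axons also had nearly the same stimulus threshold. Both conditions can be weighed from the design.

With at least 1 cm of nerve conducting below 1 m/s, conduction takes more than 10 ms, so modest differences in velocity produce sizeable differences in latency. For example, axons conducting at 0.5 and 0.4 m/s arrive after 20 and 25 ms. By comparison, the jitter of a single input at 36°C should be roughly a few tenths of a millisecond. Brief shocks fix the time of spike initiation closely, and a steady 1 Hz rate keeps the axons in much the same state from trial to trial. Latency can wander more just at threshold, but it tightens with a slightly stronger shock.

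Six inputs spread over several milliseconds should therefore usually form distinct clusters of onset times. Where two happen to arrive together, graded stimulation will generally recruit them at different strengths, revealing a reproducible step in the current. Repeated trials also distinguish one input varying around its mean latency from two inputs that can appear in the same sweep.

An occasional pair may match in both threshold and latency and be counted as one. That would lower the count slightly, but merging two small currents would not produce a dominant input in most cells across ten rats. Such an artifact would require several axons to switch on and fail together in cell after cell.

Jitter is too small to explain the pattern. The result would mean that these neurons typically receive one strong synapse and about five resolvable weak ones, and their strengths can be compared using threshold and latency as planned.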